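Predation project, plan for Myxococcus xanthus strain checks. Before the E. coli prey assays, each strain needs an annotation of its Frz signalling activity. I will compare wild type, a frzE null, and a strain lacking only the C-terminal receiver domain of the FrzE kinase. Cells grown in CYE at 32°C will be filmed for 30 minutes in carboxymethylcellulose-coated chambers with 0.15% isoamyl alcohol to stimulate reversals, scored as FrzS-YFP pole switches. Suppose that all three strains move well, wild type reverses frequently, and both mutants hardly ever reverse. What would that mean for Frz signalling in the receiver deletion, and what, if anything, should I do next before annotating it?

Start with what the measurement tells you. A FrzS-YFP pole switch is the final output of a chain that runs from the Frz receptor, through the FrzE kinase, to the polarity machinery. Frequent wild-type reversals show that the stimulus, chambers and scoring work, and good movement rules out cells too sick to travel. Thirty minutes is also long enough to distinguish frequent reversals from almost none.

The two mutants, however, have lost different things. The null has no kinase, so its silence is easy to understand. The receiver deletion keeps the kinase, which can pass phosphate to the separate regulators FrzX and FrzZ. The missing domain normally restrains this output, so removing it would be expected to increase signalling or make cells more sensitive to stimulation.

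Could too much signalling look like too little? It might, because repeated reversals require the polarity machinery to switch and then reset. A dose that strongly stimulates wild type could push a sensitised strain beyond its working range. With only 0.15% isoamyl alcohol, you cannot tell. Reducing the stimulus separates the explanations: an inactive strain should resemble the null throughout, whereas an overstimulated one should reverse again at low or zero dose.

The truncation could also have destabilised FrzE, creating an accidental null. Recovered reversals would dismiss that possibility, while finding the protein on a blot would not establish that it signals. The dose response is therefore the more informative next measurement.

Do not annotate the deletion as signalling-deficient yet. Overstimulation is a credible risk, though unproven. Film all three strains at 0, 0.01, 0.03, 0.075 and 0.15% isoamyl alcohol, and annotate from those curves. Reversals above the null at low doses would show retained signalling, and reversals above wild type would indicate heightened activity.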